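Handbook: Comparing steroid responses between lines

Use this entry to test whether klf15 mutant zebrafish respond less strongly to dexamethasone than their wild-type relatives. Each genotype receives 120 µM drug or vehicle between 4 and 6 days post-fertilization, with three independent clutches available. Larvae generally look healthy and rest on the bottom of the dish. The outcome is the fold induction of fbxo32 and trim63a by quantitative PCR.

Sedentary larvae can conceal weakness when detached fibers are counted, which is why that assay ends with heat-stimulated swimming. Here the outcome is transcription, which responds without any tearing, so collect as usual.

1. Maintain 28.5 °C throughout, because heating alters gene expression.
2. Anesthetize and harvest equal pools at the same hour to limit circadian variation.
3. Extract RNA promptly to prevent degradation, then reverse-transcribe and amplify.
4. Normalize to stable reference genes and each genotype's vehicle control, so that comparisons across clutches reflect induction.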